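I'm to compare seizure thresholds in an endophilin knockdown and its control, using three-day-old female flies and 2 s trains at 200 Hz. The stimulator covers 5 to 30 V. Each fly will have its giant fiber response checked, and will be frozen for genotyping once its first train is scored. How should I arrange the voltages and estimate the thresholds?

A range of voltages makes me think of carryover, since a system already challenged often responds less than a fresh one. Lung cells kept in chromate for weeks can, for unknown reasons, hold less chromium than after one day. In flies, weak trains can apparently protect against later ones, making thresholds look too high.

But that requires an earlier train in the same animal, and mine go into the freezer after one. A working preparation that stays quiet at 20 V simply needed more than 20 V.

An ordinary dose-response design will do. I'll randomly assign flies of each genotype to 5, 10, 15, 20, 25 or 30 V, fit the fraction seizing against voltage, and compare the voltages at which half seize.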